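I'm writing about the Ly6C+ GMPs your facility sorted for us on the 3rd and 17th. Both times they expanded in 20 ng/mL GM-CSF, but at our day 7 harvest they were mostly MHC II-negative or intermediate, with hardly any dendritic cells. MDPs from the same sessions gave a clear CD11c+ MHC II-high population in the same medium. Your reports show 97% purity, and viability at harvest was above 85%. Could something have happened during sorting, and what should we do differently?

A sorting fault is unlikely, given the purity, good expansion and successful MDPs on both dates. Most likely you harvested too early. In GM-CSF, MDP-derived DCs peak by about day 7, but Ly6C+ GMPs appear to pass through monocyte progenitor and MHC II-intermediate stages, and their DCs peak after the second week.

- Plan a 21-day culture, replacing half the medium with fresh GM-CSF medium every three to four days. More GM-CSF is unlikely to speed it up.
- Expect to harvest around days 16 to 21, but count DCs on days 14, 17 and 21 to find your own peak. Adding 10 ng/mL IL-4 to parallel wells may help, though the timing could differ.
- Stain for Ly6G, CD115 and CD64 alongside CD11c and MHC II. Some neutrophils and macrophages are expected, while a growing MHC II-high population, usually CD32b-positive, would confirm delay.
- If DCs remain scarce at three weeks, ask us to split the next gate by CD115, since the low fraction mainly makes neutrophils.

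If you simply need DCs by day 7, use MDPs.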